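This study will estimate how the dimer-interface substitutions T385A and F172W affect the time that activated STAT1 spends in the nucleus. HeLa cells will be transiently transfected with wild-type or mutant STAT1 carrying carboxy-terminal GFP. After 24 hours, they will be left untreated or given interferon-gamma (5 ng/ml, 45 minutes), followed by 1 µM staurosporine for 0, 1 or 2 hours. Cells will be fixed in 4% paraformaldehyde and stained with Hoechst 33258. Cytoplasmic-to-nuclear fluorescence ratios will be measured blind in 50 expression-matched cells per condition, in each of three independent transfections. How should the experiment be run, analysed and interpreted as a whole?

Your ratio reports where GFP is, regardless of phosphorylation. Once staurosporine stops new activation, its recovery reflects DNA release, dephosphorylation and export together. Both substitutions should destabilise the antiparallel dimer that favours dephosphorylation, and so prolong nuclear accumulation.

Could GFP create that difference? It can slow shuttling, but all three constructs carry it, and it sits at the carboxy terminus, away from both substitutions. It would need a mutant-specific effect large enough to change recovery over an hour or more. That is unlikely, although absolute times may differ from those of untagged STAT1.

Endogenous STAT1 could hide a difference by forming mixed dimers, but transfected protein will usually be in excess, so I would expect modest dilution at most. Staurosporine also shrinks HeLa cells and starts apoptosis, which can distort ratios. This should mainly affect the two-hour point and be shared across constructs, leaving the one-hour comparison informative.

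Run it as planned, adding staurosporine directly after the 45-minute stimulation. Use Hoechst to define nuclei, measure background-subtracted mean intensities in the nucleus and adjacent cytoplasm, and exclude rounded or fragmented cells by a fixed rule. Average log ratios within each transfection and test the construct-by-time interaction. Also express each chase point as the fraction of that construct's initial interferon-induced shift remaining, so that greater starting accumulation is not mistaken for slower loss.

If the substitutions do nothing, those normalised curves will coincide. More likely, all ratios will fall with interferon, wild type will return largely to baseline within one to two hours, and both mutants will stay lower for longer. That would support prolonged nuclear retention, though three time points give only a coarse half-time. A parallel phospho-Tyr701 blot, where the fusion runs above endogenous STAT1, would show whether slower dephosphorylation accompanies it.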